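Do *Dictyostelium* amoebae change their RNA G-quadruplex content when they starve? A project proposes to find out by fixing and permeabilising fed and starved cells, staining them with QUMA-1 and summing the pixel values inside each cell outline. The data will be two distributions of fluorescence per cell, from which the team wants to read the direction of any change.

A pixel records light regardless of what the dye is bound to. Schematically, then,

total = RNA-dependent signal + DNA-dependent signal + background.

Reading the total as RNA requires the other terms to be small. QUMA-1 is RNA-selective in human cells, but in fixed *Plasmodium falciparum* much of its signal looks nuclear and is DNase-sensitive. That evidence is limited and qualitative, and whether amoebae behave similarly must be tested.

RNase should remove the first term, DNase the second, and buffer neither. It follows that fed and starved samples each need three parallel slides, one per treatment. Incubate them for 1 h at 37°C, wash, stain with QUMA-1 and DAPI, and image at identical settings. Confirm DNA digestion with DAPI.

A large loss with DNase rules out the total as an RNA measure. Signal untouched by either enzyme suggests background or failed digestion. Signal lost with RNase and retained with DNase can be attributed to RNA, though its structure remains unproven. Judge the starvation response on that candidate quadruplex signal alone.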